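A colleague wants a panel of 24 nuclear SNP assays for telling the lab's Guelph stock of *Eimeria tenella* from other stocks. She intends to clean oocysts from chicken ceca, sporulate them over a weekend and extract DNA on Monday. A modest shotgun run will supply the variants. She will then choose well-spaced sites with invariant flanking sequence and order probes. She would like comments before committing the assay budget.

The change that matters most is to move the extraction to about five weeks after harvest. Your panel depends on confident calls at each SNP and across its flanks. Newly sporulated cecal oocysts can supply plenty of DNA while giving only about a tenth of the nuclear depth that the same sequencing would give later. With coverage that thin, you could miss useful sites, buy probes for sequencing errors or place primers over unseen variants.

I suggest this order of work.

1. Put the cleaned oocysts in 2% w/v potassium dichromate at 21 °C and keep them agitated for about five weeks. If the probe order cannot wait, about 16 days buys roughly two-thirds of that depth.
2. Rinse out the dichromate, break the oocysts and extract. Glass beads of 0.5 mm, run at 6000 rpm for three 30-second bursts, will do, although other methods may be just as good.
3. Enlarge the sequencing run, since parasite reads may remain a minority.
4. Choose markers only where both the variant and its flanks are well covered.

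Storage is known to help with your strain and tissue, though the size of the gain may vary by batch. Breakdown of leftover host and bacterial DNA is one possible reason, and more fragile oocysts are another. It remains open whether cleaner preparations or stronger lysis could achieve the same thing.

If you want to try for an earlier date, split off two equal sporulated portions, bleach one, and wash and bead-beat both. Multiply each genome count from single-copy nuclear qPCR by 0.06 pg and compare it with total DNA. A mostly parasite extract clears you to use that preparation immediately, though it does not explain why storage works. Without that result, wait the five weeks and hold the probe order until the variant calls are in.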